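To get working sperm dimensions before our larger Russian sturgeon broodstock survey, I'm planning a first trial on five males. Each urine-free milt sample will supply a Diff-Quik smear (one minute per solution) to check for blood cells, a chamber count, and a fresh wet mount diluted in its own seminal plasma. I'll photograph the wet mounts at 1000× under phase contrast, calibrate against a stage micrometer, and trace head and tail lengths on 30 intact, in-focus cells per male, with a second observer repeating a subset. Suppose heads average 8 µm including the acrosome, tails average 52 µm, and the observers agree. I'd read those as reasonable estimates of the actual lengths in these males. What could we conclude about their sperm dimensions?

The first thing that could separate your measurements from the true lengths is preparation. Drying, fixing and staining can change head dimensions, but your Diff-Quik smear is only for spotting blood cells, so any shrinkage there never enters the measurements. The wet mounts could suffer swelling, tail curling or activation if the medium were too dilute, but urine-free milt in its own seminal plasma keeps the cells at their native osmolality and ion concentrations, where they should stay quiescent.

Next come the optics. Two observers could share a scale error, but the stage micrometer covers that. Resolution at 1000× is roughly 0.3 µm, and although phase halos and the fine tail tip make endpoints a little uncertain, that is small against lengths of 8 and 52 µm. Tilt would shorten a tracing, but the shallow depth of field means a cell in focus along its length is nearly flat, and even a 10° tilt costs only 1.5%. Tracing also follows any bends in the tail.

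That leaves sampling. Choosing intact cells excludes broken tails, which suits your purpose. If lengths varied by 10% within a male, 30 cells would give his mean a standard error of about 2%. Five males can say only a little about variation across the broodstock, but you are limiting the claim to these fish, and the survey will address the rest.

With those results, you could reasonably conclude that intact sperm from these five males have heads averaging about 8 µm, including the acrosome, and tails averaging about 52 µm. Go ahead as planned and use those as your working dimensions.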